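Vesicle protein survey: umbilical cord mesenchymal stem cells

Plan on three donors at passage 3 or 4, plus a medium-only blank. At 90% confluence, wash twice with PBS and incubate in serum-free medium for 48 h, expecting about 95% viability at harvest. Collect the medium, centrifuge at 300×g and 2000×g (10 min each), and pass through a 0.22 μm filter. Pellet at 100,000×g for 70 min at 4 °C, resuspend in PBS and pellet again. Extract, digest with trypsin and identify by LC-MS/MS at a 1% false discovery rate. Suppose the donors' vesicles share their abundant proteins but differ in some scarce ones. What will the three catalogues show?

The medium-only blank captures reagent background, but it contains no dying cells, so it cannot cancel their debris. The clearing spins and filter remove cells and large fragments, while some small membranes will still pellet. At about 95% viability, these should contribute some organelle proteins, especially among weak identifications. Obscuring the shared pattern would require heavy contamination that differed markedly between donors, which similarly healthy cultures make unlikely. Any serum carried over from expansion would also escape the blank, although washing the cells and pellet reduces it.

Comparison between donors further assumes equal detection. That holds well for abundant proteins but less well near the detection limit, where a protein can be present and missed. The 1% false discovery rate controls false identifications and says nothing about false absences. This will exaggerate differences among scarce proteins while leaving the core intact.

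The three catalogues should therefore show a large shared core, probably including CD63, CD81, annexins, ALIX, heat-shock, cytoskeletal and matrix proteins, with less overlap among scarce entries. They are best described as proteins of small-vesicle-enriched preparations. Entries found in only one donor will mix real differences with missed detections and minor contaminants, so they need targeted confirmation before being called donor-specific.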